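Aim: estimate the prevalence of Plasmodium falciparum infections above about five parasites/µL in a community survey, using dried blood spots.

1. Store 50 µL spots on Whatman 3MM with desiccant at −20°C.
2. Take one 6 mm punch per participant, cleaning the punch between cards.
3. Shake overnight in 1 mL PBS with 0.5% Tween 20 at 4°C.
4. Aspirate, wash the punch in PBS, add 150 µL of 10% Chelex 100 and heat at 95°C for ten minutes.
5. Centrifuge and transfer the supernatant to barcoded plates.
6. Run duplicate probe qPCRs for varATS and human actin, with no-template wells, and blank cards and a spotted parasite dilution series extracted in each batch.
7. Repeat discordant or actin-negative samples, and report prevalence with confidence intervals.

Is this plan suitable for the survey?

Suitability rests mainly on how much target reaches each reaction at five parasites/µL. A 6 mm punch holds roughly 10 µL of blood, or about 50 parasites at that density. Extraction into 150 µL, with an assumed 5 µL of template per reaction, gives roughly one or two genome equivalents per well before losses. That would be marginal for a single-copy gene, but varATS occurs in several dozen copies per genome, and these disperse as the DNA fragments during heating. Even with a rough recovery of a quarter, each well should receive some tens of copies, which is enough for dependable detection.

Inhibition by haem is another possibility. The overnight Tween soak and PBS wash remove much of the haemoglobin while most DNA remains in the paper, and Chelex binds metal ions that promote DNA damage. Centrifugation and supernatant transfer keep the resin, which would sequester magnesium, out of the reaction. Human actin reveals failed extractions and gross inhibition. Being abundant, it could miss slight losses, but the spotted dilution series tests sensitivity through the whole procedure in each batch. Desiccated storage at −20°C makes serious degradation unlikely.

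Carryover from a heavily infected card could create false positives with such a sensitive target. The punch is cleaned between cards, however, and extracted blank cards monitor that route, while no-template wells monitor the reagents. Repeating discordant duplicates addresses both sporadic contamination and chance detection near the limit.

Some infections below five parasites/µL will also be detected, and the dilution series allows these to be placed approximately relative to the threshold. Density estimates near that boundary will be imprecise, but the aim is itself approximate. Parasites sequestered at the time of sampling can be missed, as with any single peripheral blood sample, so the estimate describes circulating infection.

None of these risks appears large enough to justify altering the protocol. It is very likely to be suitable for the stated threshold, so go ahead as planned.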